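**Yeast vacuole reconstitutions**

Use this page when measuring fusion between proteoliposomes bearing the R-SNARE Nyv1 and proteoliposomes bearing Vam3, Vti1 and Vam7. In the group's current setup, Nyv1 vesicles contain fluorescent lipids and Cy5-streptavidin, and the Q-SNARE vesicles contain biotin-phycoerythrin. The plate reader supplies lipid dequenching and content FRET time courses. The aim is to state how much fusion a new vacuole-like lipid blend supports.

1. Make each vesicle type in two forms, one with 1.5 mol% each of Marina Blue-PE and NBD-PE plus Cy5-streptavidin, and one with biotin-phycoerythrin. Vacuolar SNAREs can give different lipid signals depending on which side is dyed, and repeating the current setup cannot show this.
2. Load each content probe at 4 µM, because excess Cy5-streptavidin may exaggerate differences.
3. Compare the two forms for size, protein incorporation, lipid concentration and spectra with and without detergent, so that preparation faults do not confuse the test.
4. Put dyed Nyv1 reactions and dyed Q-SNARE reactions on the same plate, using independent preparations. Block leakage signals with 5 µM external streptavidin, leaving it out of content detergent standards.
5. Compare both readouts. Evidence for a content effect comes only from neuronal SNAREs and this probe pair, so your plate must settle it for yeast.
6. Present both results. Agreement permits a calibrated fusion estimate. Disagreement beyond batch scatter means that neither result, nor the mean, measures fusion. Recheck with each blend, since lipids may contribute.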